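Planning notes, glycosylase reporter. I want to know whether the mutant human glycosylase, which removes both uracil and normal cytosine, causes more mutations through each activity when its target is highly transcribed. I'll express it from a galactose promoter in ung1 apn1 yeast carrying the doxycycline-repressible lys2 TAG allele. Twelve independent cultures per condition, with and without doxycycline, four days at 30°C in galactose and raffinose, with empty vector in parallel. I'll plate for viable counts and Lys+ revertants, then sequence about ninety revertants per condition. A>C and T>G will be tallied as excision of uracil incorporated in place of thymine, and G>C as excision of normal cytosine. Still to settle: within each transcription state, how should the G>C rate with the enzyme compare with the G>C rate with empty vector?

The assignment rests on how yeast bypasses abasic sites. Rev1 usually inserts C opposite the gap, so removing the cytosine paired with the G of TAG produces TAC, a selectable G>C revertant. Removing uracil incorporated in place of thymine similarly gives A>C or T>G. Loss of Apn1 lets more of these lesions reach replication.

If the G>C tally were misleading despite clean controls, the hidden step would be spontaneous deamination of that cytosine. With empty vector, the uracil would persist and give TAA, which is still a stop codon and goes undetected. With the enzyme, it would be excised and could give G>C. This route would be enzyme-dependent and could increase with transcription, so subtracting the vector rate would not remove it.

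To change the interpretation, however, deamination would have to supply abasic sites about as often as direct cytosine excision. In duplex DNA it occurs at roughly one in a hundred million per cytosine per generation. Single-stranded DNA deaminates a hundred or more times faster, but a given base is unpaired for only a small part of the time, and only some of the resulting lesions escape repair. By contrast, an overexpressed cytosine-excising enzyme has its substrate present in every cell throughout growth. Even modest activity should outweigh deamination. Expressing the uracil-specific wild-type enzyme would measure this background, although it is unlikely to alter the reading.

The G>C rate should therefore be substantially higher with the enzyme than with empty vector, both with and without doxycycline, and the excess can reasonably be assigned to excision of normal cytosine. Each rate should be calculated as the total Lys+ rate multiplied by the sequenced G>C fraction, since that fraction alone can fall when uracil-derived mutations rise. Vector samples may contain few or no G>C events, in which case the fold increase is a lower bound. Comparing the enzyme-dependent excess between states then gives the transcription effect.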